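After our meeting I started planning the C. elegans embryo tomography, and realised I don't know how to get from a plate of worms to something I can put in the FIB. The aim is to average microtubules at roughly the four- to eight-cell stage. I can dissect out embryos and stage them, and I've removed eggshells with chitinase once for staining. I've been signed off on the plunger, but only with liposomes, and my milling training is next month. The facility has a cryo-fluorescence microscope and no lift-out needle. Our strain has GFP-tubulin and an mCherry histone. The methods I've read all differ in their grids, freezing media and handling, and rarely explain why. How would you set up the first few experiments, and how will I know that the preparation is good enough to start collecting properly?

I'd use high-pressure freezing by the waffle method, which needs no lift-out. Embryos are about 30 µm thick, too much to vitrify reliably by plunging without cryoprotectant, which their eggshells largely keep out, so arrange freezer access now, elsewhere if necessary.

1. Practise loading first. Dissect young adults in egg buffer and pool early embryos on the young side, since they divide roughly every 15 minutes. Leave the eggshells on for protection.
2. Freeze on film-coated 200 mesh grids in buffer with 20% dextran, which suppresses ice with little osmotic stress. Use flat, hexadecene-coated planchettes, exclude bubbles, and add a spacer if embryos crush. Don't chill them beforehand, as microtubules depolymerise.
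3. Map by cryo-fluorescence, counting mCherry nuclei for stage and using GFP to find spindles.
4. Bring spare grids to your training. Coat with platinum, cut trenches and a stress relief notch, then thin to about 200 nm. Expect only a few lamellae a day.
5. Collect a pilot at 2 to 3 Å per pixel, with 3 degree steps and about 120 electrons per square ångström.

You're ready when two separate freezes give cytoplasm without ice reflections across tilts, smooth membranes, clear ribosomes and microtubules whose small trial average shows protofilaments. Expect mostly 11 in these embryos, so avoid a 13-protofilament reference.

Without a high-pressure freezer, I'd use chitinase, dissociate the blastomeres and plunge with cryoprotectant, accepting lost cell contacts and patchier vitrification. Start near 2.3% each of DMSO and ethylene glycol. That is a mouse blastomere dose and may not transfer, so test either side and check that the spindles still look normal. Keep the lowest that reliably vitrifies, since excess costs contrast.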